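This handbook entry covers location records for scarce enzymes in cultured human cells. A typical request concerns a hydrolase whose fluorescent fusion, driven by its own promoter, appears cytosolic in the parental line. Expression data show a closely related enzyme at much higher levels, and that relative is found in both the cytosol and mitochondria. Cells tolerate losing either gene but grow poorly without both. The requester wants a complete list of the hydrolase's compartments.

Image the fusion in cells lacking the abundant paralog before closing the record. A scarce protein can be undetectable in one compartment while its redundant relative is present, even with more sensitive imaging.

1. Obtain and verify a paralog knockout. Choose a healthy single knockout, since sick double mutants are hard to interpret.
2. Transfect the native-promoter fusion into parental and knockout cells side by side. This step matters most, because it looks for an unseen pool while leaving the promoter unchanged.
3. Transfect additional parental cells with a strong-promoter fusion to learn whether abundance limits detection.
4. Include the tagged paralog to confirm that you can detect mitochondrial labeling. Set thresholds with dye-only cells of each line, since their backgrounds may differ.
5. Image after about 24 hours with identical settings for both lines. Expose for the faint compartment, and assess marker overlap in single optical sections, because projections can superimpose separate objects. Record the fraction of positive cells in each preparation to show consistency.
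6. Weigh the tests together. Mitochondrial signal in both the knockout and the overexpressing cells supports targeting. Signal confined to overexpressing cells is weaker, because excess protein can be misdirected.
7. Measure the hydrolase transcript in both lines, since the knockout might compensate by inducing it.
8. Seek confirmation from parental organelle proteomics or compartment-specific complementation. A dark stable native-promoter line cannot exclude a location, as its expression may simply be too low.
9. Enter each compartment with the conditions that revealed it, because mutant images do not give the amount present in normal cells.

This practice rests on qualitative evidence from one plant gene pair, so check your result by restoring the paralog or using a second knockout allele. The mechanism is unknown and should not be recorded as import competition. Skip the knockout if no paralog plausibly shares the function or only the main location is needed.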